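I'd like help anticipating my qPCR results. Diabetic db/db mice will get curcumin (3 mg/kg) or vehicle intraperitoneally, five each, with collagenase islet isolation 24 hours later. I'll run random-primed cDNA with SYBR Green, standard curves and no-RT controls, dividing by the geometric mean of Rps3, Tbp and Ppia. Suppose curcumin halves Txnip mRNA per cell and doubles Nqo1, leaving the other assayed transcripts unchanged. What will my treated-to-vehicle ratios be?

If I imagine getting the wrong ratios despite clean no-RT wells and good standard curves, I first suspect the denominator, since neither control would reveal a reference gene responding to curcumin. A twofold shift in one of three references would move their geometric mean by about 1.26-fold, and erasing either effect would take an eightfold shift. Here Rps3, Tbp and Ppia are among the unchanged transcripts, so that concern falls away. Any difference in islet yield or cDNA input also divides out.

Working further back, I reach the isolation, which those controls can't see either. Txnip responds quickly to glucose, and digestion stresses islets, so prolonged culture in a common medium could narrow a difference established in the mouse. But no recovery culture is described, and a handling effect that scales both groups alike cancels in the ratio. With prompt lysis and cold handling after digestion, I think substantial loss of the difference is unlikely.

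I therefore expect treated-to-vehicle ratios of about 0.5 for Txnip, 2 for Nqo1 and 1 for the other transcripts. At near-perfect efficiency, that means Txnip crosses threshold about one cycle later and Nqo1 about one cycle earlier, relative to the references.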